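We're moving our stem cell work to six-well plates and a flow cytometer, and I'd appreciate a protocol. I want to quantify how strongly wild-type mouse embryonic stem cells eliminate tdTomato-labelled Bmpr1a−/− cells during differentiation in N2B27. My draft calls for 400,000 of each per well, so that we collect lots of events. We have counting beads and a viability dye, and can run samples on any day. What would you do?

I would cut the seeding to a quarter of that. Elimination of these mutants weakens as cultures get more crowded, so your draft could understate it or miss it. Collecting more events won't recover competition that never took place. Laboratories do get differing results on density, so the first run should test it in your hands.

1. Start with 100,000 cells of each genotype per well. This scales the working 12-well recipe, 40,000 of each, to about two and a half times the area. It is a starting point, as the best density isn't established.
2. Build a series around it, with 1:1 cocultures at 100,000, 200,000, 400,000 and 800,000 total cells, in triplicate.
3. Seed both monocultures at each of those totals, so that you compare wells that began equally crowded.
4. Change the N2B27 daily, using the same volume everywhere. Dense cultures may protect losers by consuming proline, though signals from crowded cells could be responsible instead. Don't supplement it, since an extra 0.5 mM kills cells even in wild-type monocultures.
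5. Harvest replicate plates on days three and four, because competition only emerges from day three.
6. Dissociate each whole well, add viability dye and a known number of beads, and gate live single cells. Mutants per well equal mutant events divided by bead events, multiplied by beads added. Percentages alone would confuse slow growth with elimination.
7. Divide mutants recovered by mutants seeded. At each density, divide this expansion in coculture by the expansion in monoculture. A ratio below one indicates elimination.

If the ratio sits near one across the series, examine differentiation, your medium and a known loser before drawing conclusions. If it stays low or falls, keep any density that works. If it rises as the wells get fuller, fix your protocol at a lower density where the monocultures remain healthy.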